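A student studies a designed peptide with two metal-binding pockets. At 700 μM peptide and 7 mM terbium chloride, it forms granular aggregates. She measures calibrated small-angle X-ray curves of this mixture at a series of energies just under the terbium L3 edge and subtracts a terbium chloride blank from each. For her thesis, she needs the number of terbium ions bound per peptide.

Question 1. Why might a uniform peptide–terbium sphere mislead her?

Answer. It treats all terbium in an aggregate as bound. Accumulated salt survives blank subtraction, so the ratio can come out roughly ten times too large.

Question 2. What should she fit instead?

Answer. She should fit spheres containing peptide·Tbₓ, peptide-free TbCl₃ and water, giving each solute its own density and volume fraction within plausible bounds.

Question 3. Which number belongs in her thesis?

Answer. With n₁ complexes and n₂ salt units per volume, total terbium is xn₁ + n₂. She reports x, which describes only the peptide phase.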